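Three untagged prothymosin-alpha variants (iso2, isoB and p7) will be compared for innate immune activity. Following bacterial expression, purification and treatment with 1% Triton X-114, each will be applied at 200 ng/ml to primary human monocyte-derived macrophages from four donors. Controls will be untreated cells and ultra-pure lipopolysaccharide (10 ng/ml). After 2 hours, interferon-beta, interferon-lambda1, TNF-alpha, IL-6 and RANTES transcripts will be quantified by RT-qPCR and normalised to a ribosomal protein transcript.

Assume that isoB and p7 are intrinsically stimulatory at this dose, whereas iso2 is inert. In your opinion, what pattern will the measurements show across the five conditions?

I start with what comes along from the bacteria, since endotoxin could make even iso2 look active. Triton X-114 phase separation removes it efficiently, and prothymosin-alpha, being very acidic and hydrophilic, should stay in the aqueous phase with little tendency to hold lipopolysaccharide. At a plausible residual of 1 to 10 EU/mg, a 200 ng/ml dose delivers roughly 0.02 to 0.2 pg/ml. I would need tens to hundreds of times more for a convincing response. An endotoxin assay would document each lot, and identically processed iso2 would reveal shared contamination.

Next I consider the detergent itself, which could damage membranes. Phase separation leaves roughly 0.01 to 0.02%, and diluting a stock of around 1 mg/ml by 5,000-fold takes that to a few millionths of a percent, far below lytic levels. There is no tag to contribute activity, and this disordered protein has no fold for the warming and cooling to destroy.

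Finally, I wonder whether two hours is long enough. It suits TNF-alpha and interferon-beta, and IL-6 and interferon-lambda1 should be rising. RANTES is slower, so its increase may be smaller, while the ribosomal reference should barely move.

I expect untreated cells and iso2 to sit together at baseline, with isoB, p7 and lipopolysaccharide clearly inducing the panel. Lipopolysaccharide will probably be as strong as the active variants or stronger, although nothing given ranks isoB against p7. Fold changes will vary among donors, especially for the interferons, but that grouping should hold.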